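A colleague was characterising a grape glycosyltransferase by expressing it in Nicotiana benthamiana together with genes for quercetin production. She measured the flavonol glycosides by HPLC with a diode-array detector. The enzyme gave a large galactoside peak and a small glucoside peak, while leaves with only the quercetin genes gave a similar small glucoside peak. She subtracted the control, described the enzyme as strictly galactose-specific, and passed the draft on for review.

Background made by living tissue can change when another enzyme is introduced. The control's glucoside comes from host transferases, which had the quercetin to themselves. With the grape enzyme consuming it, they may make much less. The small peak could thus be entirely host product, entirely grape product, or a mixture. "Strictly" is unsupported, and repeating the same comparison would only reproduce the ambiguity.

I recommend the following revision.

First, add a comparably active transferase that consumes quercetin but does not form or modify this glucoside. Run it beside the candidate and the no-transferase control, with the same pathway genes and dose of every strain. Measure all glycosides in each.

Second, replace the corrected chart with the amounts actually measured, showing both controls and the detection limits.

Third, compare the controls. Less glucoside with the unrelated enzyme means that host and enzyme outputs cannot be treated as simply adding up. Subtraction is justified only if the background proves steady. The large galactoside peak stands either way.

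Fourth, bound the grape enzyme's glucoside between max(0, M − B) and M, where M is its mean and B is the no-transferase mean. State that sampling error is additional and that host production is assumed not to rise.

Fifth, accept a significant excess over B as evidence for glucose transfer, and leave equality undecided. If the unrelated enzyme abolishes the peak while the candidate retains it, minor activity becomes plausible. Test the isolated enzyme with quercetin and UDP-glucose as the only donor.

Sixth, repeat with an alternative set of supporting genes before ranking or excluding sugars, and test any genes that alter sugar supply separately. The profile belongs to this host and pathway, and may differ in a berry.

Suppression has not been demonstrated in her system, which is why the extra control is needed. Its extent may vary between enzymes, so that control should not be subtracted either.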